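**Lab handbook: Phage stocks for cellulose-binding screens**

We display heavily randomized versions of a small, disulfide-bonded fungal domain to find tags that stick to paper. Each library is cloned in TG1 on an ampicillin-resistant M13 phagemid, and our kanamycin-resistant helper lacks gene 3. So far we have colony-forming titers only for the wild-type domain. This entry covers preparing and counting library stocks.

1. Package the library in F-negative DH5alpha previously transformed with helper DNA, unless superinfection already works well for that actual library. Superinfected TG1 libraries can fall several logs short of wild type. Harmful variants may spread through F pili, although this is unproven.
2. Purify the plasmid pool from TG1 grown without helper, and electroporate it into those producers, since cells without pili cannot be infected. Obtain three transformants per clone to retain about 95% of an even pool.
3. Let the cells recover, then shake overnight in a non-baffled flask at 32°C, which can improve yield over 37°C. Include 50 µg/mL ampicillin and 70 µg/mL kanamycin to maintain both plasmids.
4. Titer the cleared supernatant on TG1, because counting requires infection. Expect 10^10 to 10^11 ampicillin-resistant units per mL. Kanamycin-resistant units represent packaged helper and should be over 1,000-fold fewer.
5. Sequence the pool before and after packaging, because titer cannot reveal lost clones.
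6. Recover cellulose-bound phage in TG1 and return to step 2, since selected variants may still harm their host.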